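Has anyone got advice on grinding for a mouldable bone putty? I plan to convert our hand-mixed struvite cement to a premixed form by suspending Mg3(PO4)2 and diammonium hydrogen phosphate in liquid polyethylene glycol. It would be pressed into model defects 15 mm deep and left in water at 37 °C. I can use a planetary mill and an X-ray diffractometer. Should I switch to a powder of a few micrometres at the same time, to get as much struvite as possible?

The detail that stands out is your water-free carrier. In similar pastes made with glycerol, reducing Mg3(PO4)2 from about 13 µm to 3.5 µm removes around nine tenths of the struvite present after three days. Dittmarite roughly triples, and the leftover starting powder does not decrease. With polyethylene glycol and a 15 mm depth, that is a loss to anticipate and test for before you commit to finer powder.

1. Prepare a coarse lot. Pass the material through a 355 µm sieve, then dry-mill 125 g for 1 h using four 25 mm zirconia balls.

2. Prepare a fine lot for comparison. Give 125 g a 16 h run in 125 mL of ethanol with 100 zirconia balls of 7–10 mm, then dry it. Measure both sizes, aiming for medians near 13 and 3.5 µm.

3. Make two putties that differ only in that powder. A starting point for the solids is 6 g of Mg3(PO4)2 to 1.5 g of the ammonium salt. Find an amount of carrier that makes both mouldable, and hold it constant.

4. Fill several of your 15 mm defects with each putty, and leave them in water at 37 °C for three days. A thin smear would not represent the piece you intend to make.

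5. Grind a full-depth sample of each and quantify struvite, dittmarite and residual Mg3(PO4)2 by diffraction. Tracking only the starting powder can miss a large change in which product forms.

6. Watch for crumbling during immersion. Fines improve cohesion in the glycerol pastes, so if your coarse putty sheds material, try replacing a quarter of its Mg3(PO4)2 with fines and measure the cost in struvite.

Develop the putty with coarse powder, which takes less milling anyway, and change to fine for struvite yield only if your full-depth samples show a gain.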